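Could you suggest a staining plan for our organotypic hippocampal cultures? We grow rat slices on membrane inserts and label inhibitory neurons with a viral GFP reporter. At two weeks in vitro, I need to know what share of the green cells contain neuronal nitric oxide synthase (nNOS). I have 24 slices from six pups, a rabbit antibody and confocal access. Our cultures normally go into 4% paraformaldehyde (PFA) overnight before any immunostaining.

The most important change is to use 1% PFA for a short time. Your usual fixative can make nNOS undetectable, probably because crosslinking obscures the antibody's binding sites. In mouse hippocampal tissue, this can cost around half the positive cell bodies, and you cannot count on a quicker dip in 4% to rescue them. Support for that figure is limited, and cultures or your antibody may behave differently, so build in a check.

1. Prepare 1% PFA in 0.1 M phosphate buffer, pH 7.4.
2. Distribute each pup's slices across four conditions. Match their feeding, handling and any stimulation, because recent activity may alter staining.
3. Immerse three groups in the 1% solution at 4°C for one, two or four hours. These times are unvalidated, and thin cultures may need less. Give only the fourth group your normal 4% treatment.
4. Rinse as soon as each interval ends. The slices will be soft, so move them on their membranes. If they need sectioning, embed them in agarose and cut at about 50 µm.
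5. Stain all groups together, and image them with matching settings.
6. Select the briefest 1% treatment that keeps cell shape and GFP intact through the full depth.
7. Score thin optical sections, confirming that the nNOS lies inside each green outline. Pyramidal neurons and their dendrites can stain under these conditions, so do not treat them as negative controls.
8. For each pup and condition, divide the double-positive somata by all GFP-positive somata and multiply by 100. Record cells with staining confined to their processes separately.

Present the result as a lower bound, with the fixative strength and duration beside it. The 4% group will show how much your routine preparation misses. If you also need fine morphology or antigens that require firmer fixation, reserve separate cultures for them.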